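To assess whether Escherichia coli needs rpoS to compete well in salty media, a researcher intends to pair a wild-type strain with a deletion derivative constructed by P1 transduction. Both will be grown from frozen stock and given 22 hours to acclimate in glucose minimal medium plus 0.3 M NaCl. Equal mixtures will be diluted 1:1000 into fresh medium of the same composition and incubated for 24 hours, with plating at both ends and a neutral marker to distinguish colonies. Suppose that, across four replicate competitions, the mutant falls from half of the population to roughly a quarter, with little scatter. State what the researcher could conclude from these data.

I'll start with the size of the effect. The mutant-to-wild-type ratio falls from 1:1 to 1:3. If the mixture regrows a thousandfold, the wild type expands about 1,500-fold and the mutant 500-fold, or roughly 10.6 and 9.0 doublings. That gives a relative fitness near 0.85.

Could an unnoticed mutation from strain construction explain this? P1 brings in flanking donor DNA, and replicates of one clone would share any passenger. But it replaces at most about 2 percent of the chromosome, and a few rounds of colony purification rarely fix a new mutation, let alone one costing 15 percent. Nothing here suggests a problematic donor. Meanwhile, RpoS drives trehalose synthesis and other osmotic defences, so the deletion predicts this very defect. I consider a passenger unlikely, and complementation would be confirmation of an already reasonable reading.

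I also wonder about stationary phase, since a 24-hour cycle includes lag and some time after growth stops. Both strains were acclimated alike, and a few hours of starvation are unlikely to kill two-thirds of the mutants. Any smaller contribution is legitimately part of fitness over this cycle.

I would conclude that E. coli needs rpoS for full competitive fitness in glucose minimal medium with 0.3 M NaCl, and that losing it costs about 15 percent under this regime, although the mutant still grows substantially. Saying how much of that cost is specific to salt would take the same competition without added NaCl.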